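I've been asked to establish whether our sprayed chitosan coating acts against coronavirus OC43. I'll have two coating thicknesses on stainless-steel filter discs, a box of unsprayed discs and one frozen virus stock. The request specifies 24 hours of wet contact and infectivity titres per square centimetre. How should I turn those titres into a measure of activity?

My first instinct is sprayed versus unsprayed. But that makes the carrier my entire baseline, with nothing to tell me whether it is neutral. A carrier that shares the treatment's action takes that much off the answer. I remember that DMSO and polyethylene glycol, used merely to dissolve drugs, can ease infection in mice, so the drug seems to achieve less. It takes a saline group to see it.

My carrier is steel. If it removes virus, both thicknesses could score about zero, or below, and I'd report a failure that wasn't one. And it can: bare filter can leave around 4.5 log less recoverable OC43 than plastic after this exposure. So I need an equivalent of saline.

I'll inoculate three empty plastic dishes with the same volume, film, incubation and recovery, and elute some bare discs immediately. The fall from that starting titre to plastic is decay; the gap from plastic to bare steel is the substrate. I'll report coated against both, marking the plastic comparison as nonstandard and possibly including exposed metal. If steel is active, I'll add 75 µL drops dried for about three hours in the cabinet, and credit the coating only where bare steel stays close to plastic.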